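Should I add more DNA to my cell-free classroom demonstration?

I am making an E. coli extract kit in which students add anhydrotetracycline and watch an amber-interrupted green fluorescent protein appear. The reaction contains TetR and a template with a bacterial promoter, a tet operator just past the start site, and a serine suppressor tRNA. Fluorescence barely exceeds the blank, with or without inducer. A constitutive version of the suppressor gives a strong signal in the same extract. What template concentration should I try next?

Best answer: Change the template before raising its concentration. Yours produces tRNA with operator sequence hanging from its 5′ end. That can silence a suppressor even where RNase P is available, so extra DNA may just make more inactive RNA.

Have a fragment synthesized in this order: promoter, operator in its present position, hammerhead ribozyme, mature tRNA, processable trailer, terminator. Design the hammerhead's 5′ arm to anneal to the first few bases of your serine tRNA. Check especially that self-cleavage releases the tRNA starting at its true first nucleotide. Even a short cloning remnant there would leave another extension.

At equal DNA concentrations, run the new template, the old one and a version with a disabled catalytic core, each plus and minus inducer. Keep the constitutive reaction as your reporter check, and compare blank-corrected fluorescence. Inducible signal that disappears when the core is disabled indicates that cutting restored function.

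Try this before packing any kits. I am extrapolating from a different promoter and tRNA in living cells. Inserting a natural leader is conceivable too, but it is an untried fix.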